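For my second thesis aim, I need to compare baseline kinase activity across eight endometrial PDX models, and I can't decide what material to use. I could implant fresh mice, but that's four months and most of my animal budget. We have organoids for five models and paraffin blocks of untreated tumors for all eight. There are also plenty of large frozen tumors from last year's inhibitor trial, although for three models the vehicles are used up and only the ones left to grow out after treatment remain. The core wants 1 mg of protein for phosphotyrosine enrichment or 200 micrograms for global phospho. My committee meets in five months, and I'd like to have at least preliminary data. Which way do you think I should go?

Use the frozen vehicles for five models and reimplant only the missing three now. The regrown tumors aren't a safe baseline. After weeks of dasatinib, phosphorylation of its targets and their substrates can stay low for one to three weeks, even in growing tumors. Your inhibitor may differ, but a similar effect would make an active kinase look quiet. Treatment may also have selected resistant cells. Five clean models are enough for your committee if the rest run late.

If you can't reimplant, check the dosing records for drug, duration and time since last dose, and label those three as previously treated. To gauge the risk, include vehicle and regrown tumors from two or three models that have both. Compare the drug's targets and their substrates within each model, since tumors can cluster by model while those sites remain suppressed. If they match and little else shifts, the regrown tumors are reasonable preliminary data. Otherwise, present the five clean models.

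I'd choose phosphotyrosine enrichment if tyrosine kinases are your focus, and ask the core to run global phospho on the flow-through. Global alone is better for mainly AKT, MAPK and CDK questions. Aim for three tumors per model. About 50 to 100 mg of viable tissue, pulverized frozen, should comfortably yield 1 mg of protein. Spread models across batches with a pooled reference, and search against both human and mouse.

Organoids would miss three models and add culture effects, while paraffin preserves phosphorylation unevenly, so save the untreated blocks for checking top hits by IHC. Book the core now, since its queue may be your slowest step.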